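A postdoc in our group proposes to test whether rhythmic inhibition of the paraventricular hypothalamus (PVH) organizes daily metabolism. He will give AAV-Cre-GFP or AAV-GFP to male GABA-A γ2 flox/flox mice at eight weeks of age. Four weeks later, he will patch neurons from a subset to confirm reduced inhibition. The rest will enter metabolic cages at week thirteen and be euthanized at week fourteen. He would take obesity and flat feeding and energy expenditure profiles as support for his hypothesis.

The expected results would probably appear, but they would not establish his hypothesis. At four weeks, γ2 will be gone, inhibitory currents will be smaller and neurons will be depolarized. By eight weeks, however, this deletion causes abundant apoptosis, and by twelve it causes visible tissue loss. His metabolic data would come from mice with a damaged PVH. The phenotype cannot reveal whether that damage is responsible, because obesity and flat rhythms also arise without detectable apoptosis. Moving everything to week four would not secure the interpretation, as the timing of the first deaths remains open.

I recommend the following revision.

1. Replace γ2 instead of only deleting it. Breed the floxed mice to carry a Cre-activated, constitutive Rosa26 γ2 copy, and inject AAV-Cre-GFP at 8–10 weeks of age, with AAV-GFP littermates as controls. This flattens day–night differences in inhibitory currents, feeding and energy expenditure and raises weight, without cleaved caspase-3 at 14–15 weeks.

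2. Keep the switch in adulthood. Developmental replacement with Sim1-Cre alters neither weight nor metabolic rhythms, so it is no substitute.

3. Measure γ2 protein at zeitgeber times 0, 6, 12 and 18. It must be constant and close to native levels, or an abnormal amount could account for the result.

4. Record currents in both the light and dark phases, and collect the metabolic data as planned.

5. At the recording time point and at the end of the metabolic run, stain for cleaved caspase-3 and count NeuN- or Nissl-stained PVH neurons against the injected controls. Patching selects living cells, and a single late stain can miss a finished wave of death, so neither can replace counting.

He should proceed with the replacement mice, attribute their phenotype to signaling if counts are normal and caspase-3 is not elevated, and credit the lost rhythm once the protein measurements also pass.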